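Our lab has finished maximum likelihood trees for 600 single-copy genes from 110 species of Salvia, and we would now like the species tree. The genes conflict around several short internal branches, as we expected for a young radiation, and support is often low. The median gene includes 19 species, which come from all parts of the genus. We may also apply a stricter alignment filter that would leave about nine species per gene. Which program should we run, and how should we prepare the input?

Run Asteroid, unweighted ASTER and ASTRAL-III side by side. The deciding figure is 19 out of 110, which means your median gene is missing 83% of the species.

Low support makes hybrid weighted ASTRAL tempting, and with 20–60% missing at random I would recommend it. Near 80%, though, it can do worse than unweighted ASTRAL-III, even when gene trees contain plenty of error. Nobody knows whether the weights or the different search algorithm are responsible.

First, tabulate the missing fraction for every gene and view the table in taxonomic order. You describe scattered gaps, but verify this, because genes limited to individual clades favor support-weighted ASTRID.

Second, collect the trees exactly as the likelihood search produced them. Leave weak branches alone and skip support annotation, which can split polytomies of identical sequences arbitrarily. ASTRAL-III ignores supports anyway.

Third, give that same file to all three programs. Expect Asteroid to be the most accurate more often than not, with ASTER and ASTRAL-III performing similarly at your present coverage.

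Fourth, reassess if you apply the stricter filter. Nine species per gene means 92% missing, where ASTRAL-III may deteriorate badly despite having coped before. Supplying Asteroid's splits as additions to its search removes most of that weakness.

Fifth, compare the trees and label conflicting clades as uncertain. ASTRID offers a quick extra opinion, but its performance is unsettled on data this sparse. Make sure it imputes distances for species pairs that never share a gene, and judge its tree against the other three.

Finally, remember that these cutoffs are approximate and thinly supported, and more genes or newer software could shift them. For a direct test, simulate genes on a credible Salvia tree, copy your absences onto the alignments, and infer trees and supports afresh. Score each program, including weighted ASTRAL, by Robinson–Foulds distance from the true tree on identical replicates.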